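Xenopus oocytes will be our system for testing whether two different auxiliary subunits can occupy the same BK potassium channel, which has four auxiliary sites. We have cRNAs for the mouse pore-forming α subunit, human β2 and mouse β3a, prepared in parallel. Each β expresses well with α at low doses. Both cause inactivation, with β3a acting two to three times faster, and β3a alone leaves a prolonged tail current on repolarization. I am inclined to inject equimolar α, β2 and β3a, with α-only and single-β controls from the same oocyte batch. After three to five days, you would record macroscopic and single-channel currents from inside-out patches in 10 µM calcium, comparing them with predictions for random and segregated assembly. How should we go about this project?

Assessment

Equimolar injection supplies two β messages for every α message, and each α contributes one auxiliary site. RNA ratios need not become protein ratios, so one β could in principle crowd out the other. Does good expression at low doses exclude that? It cannot, because even a weak competitor fills sites when it is alone. If one subunit took 95% of the sites, random assembly would leave about 81% of channels pure for it, and a few patches could wrongly suggest segregation.

That argues for a titration without indicating its direction. Only experimental evidence, so far limited, suggests that human β2 tends to dominate mouse β3a, for unexplained reasons, so that an equal mix looks much like β2 alone. Comparing macroscopic tails across ratios will quickly show how strong the bias is with our stocks.

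Keep α and β2 equimolar, and add β3a at 4, 8, 12 and 24 times β2, retaining the same-batch controls. Estimate effective fractions with one correction factor across all mixes before comparing models. Near 1:8, record at least forty sweeps from each verified single channel, since one that repeatedly shows both tail types indicates coassembly. This should reveal sharing if it occurs, although establishing strictly random assembly is less certain.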